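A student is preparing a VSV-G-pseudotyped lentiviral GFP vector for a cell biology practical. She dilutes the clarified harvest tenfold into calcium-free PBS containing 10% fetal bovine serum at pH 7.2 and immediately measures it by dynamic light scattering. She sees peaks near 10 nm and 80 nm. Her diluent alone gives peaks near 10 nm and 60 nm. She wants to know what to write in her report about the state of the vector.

**1. What would most people try first?**
They would compare sample with diluent, assigning 10 nm to free protein and 80 nm to dispersed virions overlapping serum particles.

**2. When would expecting dispersed virions mislead?**
When serum is scarce relative to virus, these vectors can self-aggregate even in neutral, calcium-free buffer, giving a main peak near 400-500 nm.

**3. Does that apply here?**
It does not, because tenfold dilution into 10% serum supplies abundant serum per virion. She should keep the ordinary assignment and report dispersed vector, noting the serum overlap.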